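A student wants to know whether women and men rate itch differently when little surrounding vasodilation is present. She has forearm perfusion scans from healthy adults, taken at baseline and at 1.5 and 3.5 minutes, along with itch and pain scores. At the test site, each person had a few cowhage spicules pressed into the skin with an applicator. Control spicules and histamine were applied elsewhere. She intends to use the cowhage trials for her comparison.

Question 1. What would a hasty decision to discard these trials get wrong?

It would apply a warning about injection to a different route. Injected cowhage extract causes a large flare, probably by reaching deeper mechano-insensitive C-fibres. An injection design would call for β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL instead.

Question 2. Does that concern apply to her data?

It does not, because she used spicules. These typically provoke itch with only around a square centimetre of local vasodilation. Her choice is sound, and she needs neither a different agent nor repeat sessions.

Question 3. How should she proceed?

She should do the routine image check, multiplying the number of pixels above baseline noise by pixel area and keeping the larger of the two later scans. The usual starting threshold of about 1 cm² has limited support, and local responses may slightly exceed it, so she should check it against her controls. After reviewing trials with spreading flare or peak itch below 1, she can compare the groups as planned.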